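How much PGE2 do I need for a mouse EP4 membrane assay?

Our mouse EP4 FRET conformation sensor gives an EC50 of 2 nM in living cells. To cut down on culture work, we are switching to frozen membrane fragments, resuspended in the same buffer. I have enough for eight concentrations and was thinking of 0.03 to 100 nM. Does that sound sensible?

Go higher, and plan for an EC50 of 20 to 60 nM. Prostanoid receptors often lose affinity when cells are broken, by roughly 10- to 30-fold in membranes, even with an unamplified sensor in identical buffer. Your top dose might give only about 60% of maximum.

Use 0.6, 2, 6, 20, 60, 200, 600 and 2,000 nM, which also covers an unchanged EC50. Findings differ between laboratories, and applying them to the mouse receptor is an extrapolation, so measure living cells alongside and confirm both plateaus before normalizing.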